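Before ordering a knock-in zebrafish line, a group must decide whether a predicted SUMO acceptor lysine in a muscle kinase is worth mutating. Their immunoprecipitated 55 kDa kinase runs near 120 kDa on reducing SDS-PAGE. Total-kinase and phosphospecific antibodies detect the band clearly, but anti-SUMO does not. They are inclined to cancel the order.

The kinase runs at about twice its mass despite SDS and reductant.

**Why does that undermine cancellation?** An SDS-resistant dimer can conceal SUMO even while other antibodies bind well.

**What should the group do first?** They should incubate NEM-protected precipitates in reducing 2× SDS loading buffer for extended times, testing perhaps 5–60 minutes at 95°C. They should then probe the mildest nearly complete conversion to monomer beside their usual preparation.

**Which result should guide the order?** An emerging SUMO-positive kinase band near 70–75 kDa justifies testing the lysine. A blank favors cancellation only if monomer accumulated and a SUMO-positive control worked.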